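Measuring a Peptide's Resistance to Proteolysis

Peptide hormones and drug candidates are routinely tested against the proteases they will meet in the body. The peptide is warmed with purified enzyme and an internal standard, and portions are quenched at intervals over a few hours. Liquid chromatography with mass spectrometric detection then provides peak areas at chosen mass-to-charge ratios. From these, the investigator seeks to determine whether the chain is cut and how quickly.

The quantity to follow is all peptide that remains full length. Susceptible residues, particularly methionine, can take up oxygen during incubation, sometimes converting almost half the material within two hours. An assay restricted to the original mass mistakes this conversion for digestion. Enzyme-free controls are an unsafe remedy because, on the limited evidence available, oxidation can differ between enzyme preparations in the same buffer.

First survey the beginning and end of the reaction by full scan. Unless oxidation is negligible, record each form in every sample at m/z = (M + 15.999n + 1.007z)/z, for average mass M, n extra oxygens and charge z. Integrate each where it elutes, pool the unmodified and oxidized areas, and normalize to the internal standard. Dividing by the corresponding value before enzyme addition gives the uncleaved fraction, assuming similar signals per mole.

Cleavage appears as a shrinking pool accompanied by fragments. A constant pool without fragments indicates resistance when a reference substrate confirms enzyme activity. The pooled value does not measure chemical integrity or potency, so state the oxidized share alongside it.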